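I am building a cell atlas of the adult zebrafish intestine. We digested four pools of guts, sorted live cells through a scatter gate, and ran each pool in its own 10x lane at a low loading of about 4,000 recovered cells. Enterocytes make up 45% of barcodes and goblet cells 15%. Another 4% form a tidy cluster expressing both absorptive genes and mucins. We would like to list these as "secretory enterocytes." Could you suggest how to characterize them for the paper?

First find out whether these barcodes are enterocytes still attached to goblet cells. Low loading reduces chance co-encapsulation, but neighbors held by tight junctions can survive digestion and sorting together. Estimated doublet rates in epithelia can reach roughly 30%, so the loading table cannot clear your cluster.

1. Cluster each pool separately, before integration.
2. Score cell cycle. Dividing cells can have high counts and mixed markers, but they express genes such as mki67 and should stay.
3. Check whether the cluster has more UMIs and detected genes than both enterocytes and goblet cells.
4. Look for markers that distinguish it from both parents. Attached pairs should have none.
5. Run DoubletFinder with a 20% expected rate, pN = 0.25, and pK chosen by a sweep for each pool. See whether calls concentrate in the cluster.
6. Average normalized expression within each parent, then average those two profiles. Check whether this synthetic doublet correlates with the cluster's mean at 0.99 or above. Related cells correlate well anyway, so confirm that it fits better than either parent alone.
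7. If steps 3 through 6 all point to pairs, remove the cluster and report it as putative doublets. Keep it if it has singlet-level counts or its own markers.
8. Calculate the implied overall rate as fAB / (2 × fA × fB), using the mixed and parent fractions. Yours is 0.04 / (2 × 0.45 × 0.15), or about 30%. This assumes random pairing and overshoots if these types preferentially stick together. If any pool gives an extreme value, examine digestion, ambient RNA, and whether real cells share the cluster.
9. Merge the cleaned pools and repeat at a 10% expected rate to catch rarer doublet clusters.
10. Check whether the population recurs with another dissociation protocol and fits any available lineage tracing.

These cutoffs are working choices, and computation cannot exclude a rare true intermediate. Before using the name, show both programs inside individual cells in sections with a membrane stain.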